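A quick reader sees focal adhesion kinase fade after DNA damage, sees a smaller band grow, and declares cleavage. Yet in some cells that band is FRNK, made independently and identical to the kinase's tail. Its unique transcript gives it away.

Similarly, a magnetic resonance peak labelled myo-inositol in mouse lumbar spinal cord probably belongs largely to glycine, which resonates nearly there. Myo-inositol's other resonances provide the check. Each mistake lets one shared property stand for identity.

Exercise.

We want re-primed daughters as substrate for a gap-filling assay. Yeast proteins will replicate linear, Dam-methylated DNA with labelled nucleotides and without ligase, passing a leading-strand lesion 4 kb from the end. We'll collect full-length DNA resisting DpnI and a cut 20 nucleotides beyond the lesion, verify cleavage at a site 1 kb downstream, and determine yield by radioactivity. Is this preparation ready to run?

Solution. The substrate is certified only by how it responds to cutting. Any relative that responds the same way is silently added to the yield.

Lagging-strand daughters take the place of FRNK and glycine. Some resist the near cut, for unexplained reasons, and they pass the downstream test because they are duplex there. You would overestimate your substrate and might attribute reactions on the contaminant to filling of lesion gaps.

Since this is a preparation, recognising the intruder is not enough, and it must be removed. Install three different sites spanning about 20 to 85 nucleotides, accepting the loss of short gaps, as others exceed 85. Compare cumulative digests on native gels with a denaturing second dimension. Scale up the least extensive digest whose resistant band contains stalled and restart strands but lacks Okazaki fragments.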